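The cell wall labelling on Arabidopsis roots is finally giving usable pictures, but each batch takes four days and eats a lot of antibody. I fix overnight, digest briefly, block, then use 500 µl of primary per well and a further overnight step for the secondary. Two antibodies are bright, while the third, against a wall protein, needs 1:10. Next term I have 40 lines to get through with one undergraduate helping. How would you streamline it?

I would cut the volume first, then shorten the schedule. Put the roots in hydrophobic pen rings on adhesive slides, with 30 to 50 µl of antibody in a humid box. That takes your 1:10 antibody from 50 µl per sample to 5 µl or less. If roots detach or get damaged, use 50 to 100 µl in a sealed 96-well plate.

Fix for an hour at room temperature, starting with brief vacuum infiltration, then digest, block and leave in primary overnight. Two to three hours in secondary the next morning is usually enough, making this a two-day protocol. Keep the digestion unchanged, because the enzymes can remove wall epitopes.

Test this alongside your current method on wild type first, including the weak antibody at 1:25 and 1:50. If it fades, restore the overnight fixation and secondary separately to see which matters. Tyramide amplification is the fallback, although it makes intensities harder to compare. Primaries from different species or of different isotypes can share a sample, using suitably specific secondaries.

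Then run five batches of eight lines, each with wild type and a no-primary control, and repeat the interesting lines independently. Your student can handle sowing, fixation and washes while you keep the digestion consistent. Reserve one lot of the weak antibody now, and allow plenty of microscope time, since imaging will probably become the bottleneck.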